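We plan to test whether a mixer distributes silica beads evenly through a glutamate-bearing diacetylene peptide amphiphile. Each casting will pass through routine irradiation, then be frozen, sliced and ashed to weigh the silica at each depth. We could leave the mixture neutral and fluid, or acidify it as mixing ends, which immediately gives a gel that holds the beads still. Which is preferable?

Driving assembly hard just before a reaction recalls the many processes whose yield falls under forcing conditions. Acid can indeed reduce polymerization in these amphiphiles, probably by altering how the monomers pack. For that loss to mislead, however, the answer must depend on how much polymer forms, as it does when colour or final stiffness is measured.

Here the answer is a mass of silica. The gel fixes the beads before the lamp is lit, and ashing removes monomer and polymer alike. Polymerization may well be poorer, but the weights cannot reflect it. In the fluid, by contrast, beads could sink and make a good mixer look bad.

Take the second route. Acidify as mixing ends, irradiate as usual, cut equal slices and compare their silica contents.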